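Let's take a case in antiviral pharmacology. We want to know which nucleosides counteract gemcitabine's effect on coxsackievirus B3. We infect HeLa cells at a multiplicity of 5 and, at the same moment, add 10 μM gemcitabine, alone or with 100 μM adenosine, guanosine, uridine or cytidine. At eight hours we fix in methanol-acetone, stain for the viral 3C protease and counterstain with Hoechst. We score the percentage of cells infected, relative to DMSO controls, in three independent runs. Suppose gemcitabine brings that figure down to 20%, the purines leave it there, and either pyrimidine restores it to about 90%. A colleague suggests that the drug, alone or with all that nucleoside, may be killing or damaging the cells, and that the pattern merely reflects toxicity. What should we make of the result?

I first want to compare how quickly the drug could kill these cells with how long the assay lasts. Gemcitabine at 10 μM will stall DNA synthesis within an hour or two, but HeLa death generally takes a day or more. Only about a third of the cells are in S phase at any moment, and the virus replicates in the cytoplasm without needing host DNA synthesis. At a multiplicity of 5, nominally 99% of cells receive virus, and eight hours covers about one cycle, so the assay should finish before much killing begins.

Then I ask how much damage would be needed. The score is a percentage of the cells present, so uniform cell loss would not lower it. To reach 20%, roughly four in five otherwise positive cells would have to stop making detectable 3C, or infected cells would have to detach selectively on a massive scale. Either is unlikely this early, and death on that scale would show in the Hoechst images as missing or condensed nuclei.

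Could the added nucleosides be harmful? At 100 μM they are in tenfold excess over the drug and can perturb nucleotide pools, but eight hours is a short exposure. The purines change nothing, and the pyrimidines restore viral protein production, which requires functioning cells. Added toxicity would hardly do that. The excess could compete with gemcitabine for uptake or activation, particularly with cytidine, but that would affect the explanation of the rescue without making it less real.

I would read this as real antiviral activity that uridine and cytidine counteract, while adenosine and guanosine do not. It fits interference with pyrimidine supply, although rescue alone does not establish the target. I would answer the colleague with nuclear counts and morphology from the existing images, expecting no loss remotely large enough to explain the pattern.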